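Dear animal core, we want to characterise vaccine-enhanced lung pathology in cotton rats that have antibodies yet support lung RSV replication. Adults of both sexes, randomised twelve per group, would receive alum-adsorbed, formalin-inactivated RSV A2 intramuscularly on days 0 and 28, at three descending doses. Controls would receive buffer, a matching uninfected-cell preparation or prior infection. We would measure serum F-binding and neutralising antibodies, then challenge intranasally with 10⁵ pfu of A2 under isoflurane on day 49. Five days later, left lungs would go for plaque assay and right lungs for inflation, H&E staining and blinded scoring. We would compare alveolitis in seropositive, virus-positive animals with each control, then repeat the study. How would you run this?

Alveolitis on H&E shows inflammatory cells in the air spaces without identifying what recruited them, so my first concern is a response to something other than RSV. Vaccine and challenge stocks can share cell and serum proteins, and animals primed against those can develop lung inflammation on challenge. Your matching uninfected-cell group addresses this, taking matching to mean the same formalin and alum treatment followed by the same challenge. If culture components explain the pathology, that group should show it too. Buffer animals reveal the damage from primary infection, and previously infected animals show what protective recall looks like.

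Next I wonder whether you will obtain animals with both antibodies and replicating virus. A strong vaccine dose might suppress replication, while a weak one might not seroconvert them. Three descending doses give a reasonable chance of spanning that window, and formalin-inactivated RSV tends to induce binding antibodies that neutralise poorly. Measuring both will distinguish that state from failed immunisation. Antibody released during homogenisation could lower plaque counts, but this mainly threatens strongly neutralising animals and would not create false virus-positive ones.

Day five is slightly after the usual peak of lung replication, but virus should still be recoverable and enhanced pathology should be evident, so it suits both measurements. Using separate lungs links titre and histology within each animal while preserving inflated tissue for scoring. Intranasal delivery under anaesthesia should reach both sides. Selecting seropositive, virus-positive animals would complicate a claim that antibodies cause the disease, but your aim is to characterise that particular state.

I would run this as planned, and I am reasonably confident that the controls cover the main risks of misreading it. Alveolitis exceeding that in both the buffer and uninfected-cell groups, with prior infection providing the protected comparison, would support RSV-specific vaccine enhancement.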